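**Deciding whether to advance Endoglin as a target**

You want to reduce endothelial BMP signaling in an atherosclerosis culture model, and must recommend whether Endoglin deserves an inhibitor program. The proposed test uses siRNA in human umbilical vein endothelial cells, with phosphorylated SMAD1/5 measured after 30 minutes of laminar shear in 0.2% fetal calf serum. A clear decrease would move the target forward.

The effect of Endoglin knockdown changes direction with serum and time. Phosphorylation falls in brief, starved runs, shows no detectable early change in 20% serum, and climbs markedly after 24 hours of shear in that serum. Your test could therefore favor a target whose depletion increases the signal you want reduced.

Shear knockdown and scrambled cells in 20% serum with 50 µg/mL endothelial cell growth supplement, sampling at 30 minutes and 24 hours. If the late signal rises, don't advance Endoglin depletion as a way to suppress sustained BMP signaling in this model.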